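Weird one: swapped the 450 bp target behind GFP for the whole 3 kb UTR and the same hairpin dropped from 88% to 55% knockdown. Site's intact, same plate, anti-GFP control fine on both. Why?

My best bet is that the long reporter is understating a good hairpin. The anti-GFP control would miss this because it cuts within GFP itself. In order of likelihood, I'd consider these causes.

1. Inserts of a few kilobases can weaken apparent knockdown, especially at sites far from the GFP stop. The mechanism is uncertain, but a message cut far downstream may keep making GFP for a while, or folding or bound proteins may hide the site. Rank hairpins on separate fragments of about 400 to 650 bp, like your original, each with its own controls.

2. The long UTR contains an earlier polyadenylation signal, or a cryptic splice removes the site. Check polyadenylation annotations upstream of it, then mutate the offending signal or choose a hairpin nearer the stop.

3. The long UTR already lowers expression, so background compresses the apparent knockdown. This is less likely if anti-GFP is equally strong on both, but subtract autofluorescence and compare each reporter with its own scrambled control.

If you have other hairpins along the UTR, plot knockdown against distance from GFP. A loose downward trend favours the first explanation, while a sharp drop beyond one position suggests early termination. To check for transcripts lacking the site, run 3′ RACE with a GFP forward primer and sequence the bands.

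Don't discard the hairpin on the 3 kb result, since a distant site may work well in the native message. Measure the endogenous gene by coding-region qPCR or western. If your cells also make a short isoform lacking the site, 55% may be the more realistic figure, and I'd target the coding sequence instead.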